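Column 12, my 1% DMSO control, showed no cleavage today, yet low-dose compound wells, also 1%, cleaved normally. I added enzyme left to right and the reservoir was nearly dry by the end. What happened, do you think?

Most likely column 12 got little or no enzyme. It was last in line, and a multichannel draws air from a nearly dry reservoir without it being obvious. The DMSO isn't to blame, since your low-dose wells cleaved normally at the same 1%.

If you still have the plate, you can check quickly:

1. Compare the liquid levels. Column 12 will be short by the enzyme volume, which you can measure with a pipette if it's too small to see.
2. If the reactions haven't been quenched, add fresh enzyme to a few of those wells. Cleavage shows that the substrate and buffer were fine and active enzyme was missing.
3. If they still don't cleave, look at the raw substrate signal. An absent band or buffer-level fluorescence suggests missed substrate. If substrate is there, remake the control mix with the DMSO and buffer used for the compounds, in case it lacked magnesium or came from a different bottle.

Look closely at columns 10 and 11 too, because a partial shortfall there would pass for inhibition. Retest any apparent hits from that end of the plate.

Don't normalize to today's column 12. If the lowest doses sit on a flat plateau and were filled before the reservoir ran low, you can use them as a provisional 100% activity reference, but repeat the plate for any IC50 you plan to report.

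Next time, make enough enzyme mix for all the wells plus 10% and the reservoir's dead volume, often 0.5 to 1 mL for a standard trough. If enzyme is precious, use a low-volume reservoir or strip tubes, and glance at the tips on each draw. It also helps to split the DMSO controls between the first and last columns, so you can spot drift and one short column can't cost you all of them.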